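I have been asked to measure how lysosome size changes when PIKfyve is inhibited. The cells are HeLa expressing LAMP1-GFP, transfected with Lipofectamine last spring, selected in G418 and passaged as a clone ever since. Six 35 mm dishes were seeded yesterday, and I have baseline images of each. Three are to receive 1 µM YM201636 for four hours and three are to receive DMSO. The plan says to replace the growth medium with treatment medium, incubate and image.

Is one medium change enough here? The combination of Lipofectamine and YM201636 makes me pause, because this inhibitor has been seen to precipitate readily with transfection reagents. A single aspiration leaves residue in a recently transfected dish, so the dissolved dose can end up low and uneven. That is a bench observation, with the loss unmeasured, but if these cells had been transfected yesterday or a few days ago, I would wash every dish at least three times with complete medium before dosing.

These cells last met the reagent in the spring, though. They have since been selected, cloned and passaged repeatedly, and they are sitting in new dishes. There is no residue to remove, so the plan can stand.

1. I will warm fresh complete medium, allowing 2 mL per dish and a little extra.
2. I will dilute YM201636 to 1 µM in half of it and add the matching amount of DMSO to the other half.
3. Working on one dish at a time so that nothing dries, I will aspirate once and add the appropriate medium.
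4. I will note the time and return each dish to the incubator, staggering the starts to allow for imaging.
5. I will take my usual look at cell health and medium clarity after dosing and before acquisition.
6. At four hours, I will image with the baseline settings and measure the diameters of LAMP1-positive compartments, summarising by dish to compare drug with vehicle.

I expect enlarged compartments in the treated cells. Since even 100 nM causes mild vacuolation in HeLa over four hours, I will take that as evidence of activity and report 1 µM as the concentration added. The medium can go into the water bath now.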